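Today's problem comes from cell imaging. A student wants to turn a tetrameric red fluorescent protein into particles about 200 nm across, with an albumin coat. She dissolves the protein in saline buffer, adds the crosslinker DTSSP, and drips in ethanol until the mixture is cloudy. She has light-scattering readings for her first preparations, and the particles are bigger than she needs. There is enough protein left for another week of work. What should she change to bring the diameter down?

Many of you will suggest more crosslinker, to freeze the particles while they are young. But DTSSP present during desolvation can make particles larger as its dose rises. Picture ethanol pushing proteins together. Clusters that would have touched and parted are now tied to each other. That bridging explanation is likely, though untested.

So her most useful move is to let the particles form with no DTSSP at all, and fix them afterward.

Take down the steps. She starts with 1 mL of protein at about 3 mg/mL in phosphate-buffered saline. She adds 4 mL of absolute ethanol at 1 mL/min, stirring at 600 rpm at room temperature, and spins at 15,000 × g for 15 minutes. She sonicates the pellet into 1 mL of amine-free buffer containing about 3 mg/mL albumin, so that one reaction will fix core and coat. Only now does DTSSP go in, at 5 mM, for an hour of stirring at 4 °C. She quenches for 15 minutes with 30 mM Tris, pH 7.4, spins at 20,000 × g for 30 minutes at 4 °C, and sonicates into buffer. Something around 200 nm is a reasonable expectation.

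What if she later wants bigger particles? She keeps ethanol at 4:1 and titrates DTSSP during desolvation, in replicate, beside a batch fixed only afterward. Her molar excess per subunit is millimolar DTSSP times subunit kilodaltons, divided by protein in mg/mL. Ethanol ratio should matter little, except perhaps near the precipitation threshold, and trying one ratio on either side will tell her.

The evidence covers one protein and one crosslinker, so she must check hers. She should size everything in the same aqueous buffer, look for clumps by electron microscopy, and confirm monomers on a reducing gel. She should also measure recovery. If the unfixed cores redissolve, she uses the lowest early dose that keeps them intact.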